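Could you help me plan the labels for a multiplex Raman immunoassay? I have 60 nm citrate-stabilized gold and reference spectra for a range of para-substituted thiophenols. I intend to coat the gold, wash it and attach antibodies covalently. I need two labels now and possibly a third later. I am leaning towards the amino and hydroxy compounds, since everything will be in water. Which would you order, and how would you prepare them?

I would order the nitro and cyano compounds. Your particles stay apart through negative charge, some of which is lost when thiols replace citrate. Electron-withdrawing groups limit that loss. Amino and hydroxy are electron donors, so expect them to precipitate the gold despite their polarity. Withdrawal may help by favouring binding as charged thiolate, although that explanation is unproven.

1. Rank your candidates by Hammett σp before comparing spectra. This is the decision that matters most. Nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) lead. Methyl (−0.17) is borderline, and you should avoid methoxy (−0.27), hydroxy (−0.37) and amino (−0.66).
2. Pick distinguishable bands from the top. Nitro gives 1336 cm⁻¹ and cyano gives 2225 cm⁻¹. For your third label, try trifluoromethyl, recording each tag alone to check for overlap with nitro.
3. Make each batch fresh. Bring 1 mL of colloid, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5. Carry an uncoated portion through the same handling.
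4. Add 2 µL of 2 mM reporter in acetonitrile, including dithiobis(succinimidyl propionate) at this stage as your antibody linker. Vortex, then rotate for five minutes at room temperature.
5. Centrifuge for ten minutes at about 5,500 rpm, adjusted for your rotor, and resuspend in 1 mL of 2 mM borate.
6. Inspect the batch now, since a marginal one may fail only during spinning. It should be red and match the control's absorbance near 539 nm. Discard anything violet or with black sediment.
7. Measure zeta potential, favouring reporters that stay nearest the uncoated value of roughly −50 mV. Sizing alone misses settled aggregates, and drying for electron microscopy creates new ones.

The trend comes from a small set of para compounds under one set of conditions. Failure begins around σp = −0.2, but repeat these checks whenever you change dose, pH or particle size.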